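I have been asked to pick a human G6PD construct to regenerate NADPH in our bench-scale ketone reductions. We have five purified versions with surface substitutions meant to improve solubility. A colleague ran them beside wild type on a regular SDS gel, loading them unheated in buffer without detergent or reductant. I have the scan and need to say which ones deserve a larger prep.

Picking the strongest dimer could land me with a dead catalyst. Working G6PD comes apart under these conditions, leaving about 70% monomer, while severe variants with impaired structural NADP+ binding persist as a slower, dysfunctional dimer. I'll measure the monomer and each of the three possible bands near 116 kDa separately, subtract background, and divide each by their sum. Extra top dimer with less monomer than wild type counts against a construct. Labs report mixed results, so I'll check this reading by activity and size exclusion before scaling up.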